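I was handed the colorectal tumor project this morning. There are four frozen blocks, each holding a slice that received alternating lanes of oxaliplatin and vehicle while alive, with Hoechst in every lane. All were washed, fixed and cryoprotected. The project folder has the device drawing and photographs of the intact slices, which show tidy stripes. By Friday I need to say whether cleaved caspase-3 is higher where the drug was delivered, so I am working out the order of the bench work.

The natural first move would be to rehydrate, stain and collect both channels in one sitting. But Hoechst can spread to all nuclei when a section gets wet, even after fixation, and I could end up with good caspase staining and no lanes. Skipping DAPI would not help, nor would a first image in PBS. I need the map recorded before any liquid goes on.

1. I will cut serial sections perpendicular to the lanes and keep neighbors in reserve. If one gets wet too early, the next dry one can supply its map.
2. I will bring the frozen slides to room temperature in a closed box of desiccant to guard against condensation, then air-dry them in the dark.
3. I will scan each whole section dry and uncovered, recording the dye and the outline. This is the step I cannot go back for, so the buffer stays on the shelf until I have seen the lanes and the labeled delivery surface in the files. The bands should agree with the device drawing and the photographs.
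4. I will stain those same sections for cleaved caspase-3. A counterstain is fine by then.
5. I will align each stained image to its dry scan by edges, tears and holes. Using the caspase signal would build in the answer.
6. I will mark lane centers on the dry scan, transfer them, and draw strips of equal width and depth, much wider than my alignment error. Then I will compare positive area divided by tissue area between oxaliplatin and vehicle lanes.

I cannot assume the gaps are untreated, since drug moves sideways. I should ask whether the spacing was chosen from the reach of the highest dose in an isolated lane.

The evidence for spreading is only qualitative, and the explanation that residual dye enters dead, permeable cells is untested. I will image one spare before and after wetting to see how our tissue behaves.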